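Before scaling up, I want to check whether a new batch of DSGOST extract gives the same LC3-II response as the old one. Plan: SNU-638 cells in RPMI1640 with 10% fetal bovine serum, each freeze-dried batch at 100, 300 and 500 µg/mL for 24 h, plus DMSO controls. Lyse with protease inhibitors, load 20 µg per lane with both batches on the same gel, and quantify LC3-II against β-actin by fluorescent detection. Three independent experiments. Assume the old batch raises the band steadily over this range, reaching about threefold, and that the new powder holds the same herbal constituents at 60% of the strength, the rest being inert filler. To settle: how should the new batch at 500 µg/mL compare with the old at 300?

The dose that counts is the herbal content, and 500 µg/mL at 60% strength equals 300 µg/mL of the old powder. The other 200 µg/mL is inert filler, so with DMSO matched, the cells receive the same active treatment.

LC3-II can accumulate through either increased autophagosome formation or blocked lysosomal clearance. That would matter for a claim about autophagic flux, but it could only upset this comparison if the batches acted differently. They contain the same constituents at the same effective dose, so whichever mechanism operates is shared.

The new batch at 500 µg/mL should therefore match the old at 300 in LC3-II relative to β-actin, within experimental scatter. Both should lie above the DMSO control and below the roughly threefold rise from the old batch at 500. Because the response is still climbing over this range, the match reflects equivalent dosing and is not a plateau effect. For scale-up, use about 1.67 times as much new powder to reproduce a given old dose.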